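A microbiologist would naturally assume that Pseudomonas putida given no pyoverdine, its iron-gathering pigment, is uninduced. With ferric chloride in neutral phosphate medium, however, the cells make plenty themselves. Only against a quiet control, grown with fresh ferrous sulfate, does added pigment visibly induce its own synthesis.

An acetate-free culture of engineered E. coli seems an equally safe blank for conversion of acetate to acetoin. But yeast extract also supplies raw material, so adding acetate scarcely raises output. Both controls have another source of what is being tested.

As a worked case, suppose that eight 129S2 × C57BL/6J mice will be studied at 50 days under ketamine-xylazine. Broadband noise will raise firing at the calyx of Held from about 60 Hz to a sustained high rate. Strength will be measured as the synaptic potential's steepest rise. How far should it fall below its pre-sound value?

Here too the treatment only adds to an existing supply, and such designs reveal just the leftover response. Spontaneous spikes stand in for the homemade pigment and the extract, and probably keep the synapse depressed during silence. Strength will fall very little, understating its dependence on activity.

Subtracting the background cannot restore the missing response, so lower the background itself. Choose hearing-checked C57BL/6J mice aged 30–60 days, which fire spontaneously at 20–26 Hz. Record every cell's rate and report those below 20 Hz separately. Expect about 30% depression overall, and 40% in that quiet group.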